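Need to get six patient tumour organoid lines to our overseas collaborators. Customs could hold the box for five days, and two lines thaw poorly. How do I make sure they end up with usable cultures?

I'd send all six frozen in a liquid nitrogen dry shipper, in two separate consignments, with live backups of the two poor thawers. A properly charged shipper typically holds below minus 150 °C for ten days or more, but confirm that unit's hold time, add a logger and insist it stays upright. Dry ice is a cheaper option for the robust lines if you use 15 to 20 kg and a courier who replenishes it during customs holds.

Freeze small fragments from actively growing cultures, two to four days after passage, in CryoStor CS10 or your proven 10% DMSO medium. Cool at 1 °C per minute and move to nitrogen the next day. Send at least three vials per line, doubling the material per vial for the difficult two, and keep your own reserve. Test-thaw every batch before it leaves.

Ask the recipients to thaw quickly, wash gently and plate at twice the usual density with 10 µM Y-27632 for the first three to seven days. Slow lines may need two or three weeks before anyone gives up on them.

For the live backups, embed small organoids sparsely two or three days before dispatch, then fill the flask or screw-cap tube with HEPES-buffered complete medium and seal it. Use packaging that holds 15 to 25 °C, since cold softens Matrigel. A five-day hold plus transit is marginal, so first leave a mock parcel on the bench for eight days and check recovery. If a line fails both rehearsals, pay for an onboard courier with advance clearance.

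Paperwork is your best protection against delay. Have the transfer agreement, consent coverage, permits and customs invoice ready, and get the recipient's broker to check the import documents. Ask your biosafety officer whether the lines travel as exempt specimens or UN3373, and dispatch on a Monday clear of holidays.

Send protocols, photographs, mycoplasma results and STR profiles ahead, and have their medium ready before shipping. Keep your cultures going until they have expanded, authenticated and banked all six.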